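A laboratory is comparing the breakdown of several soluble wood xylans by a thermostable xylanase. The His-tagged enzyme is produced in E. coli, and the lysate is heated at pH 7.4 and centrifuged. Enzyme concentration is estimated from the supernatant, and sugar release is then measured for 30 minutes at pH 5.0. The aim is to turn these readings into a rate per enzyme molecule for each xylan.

Let E be the enzyme concentration calculated from the neutral stock, f the fraction remaining dissolved during the assay, and k the rate per dissolved molecule. If aggregates contribute little, the measured rate is v = k × f × E. Reporting v/E therefore gives k × f.

Heating and spinning select for solubility at pH 7.4 but place no constraint on f at pH 5.0. If most of the enzyme precipitates there, every rate shrinks, and slowly cleaved xylans may fall below detection. Measuring the stock more carefully only improves E.

The preparation must therefore keep f near one. Omit heating, bind clarified lysate to cobalt resin, wash at neutral pH, and elute at pH 7.4. Introduce the acidic buffer only when mixing reactions, and measure the resulting pH.

To estimate f, incubate enzyme at the assay's pH, concentration and temperature for 30 minutes and centrifuge. With S and P as band intensities from equivalent gel loadings of supernatant and pellet, f = S/(S + P). Also confirm activity on a known substrate.

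Evidence against heating is confined to one other enzyme, so a heated xylanase preparation that passes these checks remains acceptable.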